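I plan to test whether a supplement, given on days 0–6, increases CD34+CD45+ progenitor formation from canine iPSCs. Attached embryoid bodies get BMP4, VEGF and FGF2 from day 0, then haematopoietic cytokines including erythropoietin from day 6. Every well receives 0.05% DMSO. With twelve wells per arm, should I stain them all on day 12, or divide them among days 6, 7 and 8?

Solvent effects are the usual worry, but your arms have equal DMSO. I'm more concerned about comparing them long after the stimulus, because early differences can close as a response runs its course. Strong and weak T cell receptors can look identical overnight, once the weaker one's activation marker has caught up.

Your arms could converge too, though near zero, making a useful supplement look inert.

Divide the wells. In this dog system, double-positive cells show up around days 6–7 and can be lost by day 9, even as floating cells multiply. The reason isn't known. Use four wells per arm each day, pool floating and gently dissociated attached cells, and count live double-positives per well. Treat day 7 as the main comparison, and use its neighbours to check whether the supplement merely shifts the peak.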